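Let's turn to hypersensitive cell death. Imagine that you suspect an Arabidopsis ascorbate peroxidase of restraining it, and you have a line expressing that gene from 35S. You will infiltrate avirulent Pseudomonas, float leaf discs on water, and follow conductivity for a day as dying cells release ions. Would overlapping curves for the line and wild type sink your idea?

They count against it only if the line had extra peroxidase while the cells were responding. We call 35S constitutive, and so we tend to check a healthy leaf and stop. But infiltrate Arabidopsis with Pseudomonas, and a 35S product may fade, persist or build up by the next day. Different labs see different things, and we cannot yet say why. Meanwhile, your control may be turning up its own gene.

So find out for your plants. Treat both genotypes with bacteria or buffer, three plants apiece at minimum, and float spare discs. Take some as leakage begins, some at 14 to 20 hours, and some at the last reading. Blot them with an antibody that sees native and introduced peroxidase alike, scaled to total protein. Why not a tag? Because wild type would look empty however much it made.

Now put the two infected samples side by side and report those levels. If the line is plainly higher, take the overlapping curves seriously. If it isn't, keep your hypothesis and find a stronger line.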